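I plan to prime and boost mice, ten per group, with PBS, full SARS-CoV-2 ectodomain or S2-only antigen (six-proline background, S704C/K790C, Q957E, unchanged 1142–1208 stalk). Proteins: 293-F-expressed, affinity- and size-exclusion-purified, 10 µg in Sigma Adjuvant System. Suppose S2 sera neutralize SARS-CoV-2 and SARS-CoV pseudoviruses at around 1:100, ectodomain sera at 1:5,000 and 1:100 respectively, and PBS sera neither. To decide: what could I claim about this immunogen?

The telling detail is that the S2 sera have the same titre against both viruses, whereas the ectodomain sera drop 50-fold. That fits S2 eliciting antibodies to conserved sites, while most of the ectodomain's potency comes from strain-specific antibodies to S1, especially the receptor-binding domain.

Could stabilization have distorted or hidden the conserved sites? The stem helix, at roughly residues 1142–1165, lies in the unchanged stalk, and the disulfide and Q957E are well outside it. One of the six prolines, F817P, does sit in the fusion-peptide epitope and could weaken that part of the response. However, the pseudoviruses carry functional spikes without these stabilizing changes, so neutralization itself shows that the antigen elicited antibodies that recognize native surfaces. Losing an epitope could lower the titre, but it could not create cross-neutralization. The engineering therefore doesn't undermine this result.

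A titre of 1:100 is modest, but the negative PBS sera argue against background inhibition by mouse serum. I'll report geometric means, confidence intervals and the number of responders among the ten mice, alongside the assay's detection limit.

The comparison sets the size of the claim. Against SARS-CoV-2, S2 is about 50-fold weaker than the ectodomain. Against SARS-CoV, it is about equal. Its response is more evenly balanced, but it delivers no extra SARS-CoV neutralization at this dose. These data also don't identify the responsible epitopes or establish protection, and both test viruses are sarbecoviruses, so I can't extend the result to coronaviruses generally.

I can claim that this stabilized S2 antigen, with adjuvant and without S1, elicits modest cross-neutralizing antibodies against SARS-CoV-2 and SARS-CoV pseudoviruses in mice, with SARS-CoV titres comparable to those from the full ectodomain. That makes it a reasonable candidate for further development as a broad sarbecovirus immunogen.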